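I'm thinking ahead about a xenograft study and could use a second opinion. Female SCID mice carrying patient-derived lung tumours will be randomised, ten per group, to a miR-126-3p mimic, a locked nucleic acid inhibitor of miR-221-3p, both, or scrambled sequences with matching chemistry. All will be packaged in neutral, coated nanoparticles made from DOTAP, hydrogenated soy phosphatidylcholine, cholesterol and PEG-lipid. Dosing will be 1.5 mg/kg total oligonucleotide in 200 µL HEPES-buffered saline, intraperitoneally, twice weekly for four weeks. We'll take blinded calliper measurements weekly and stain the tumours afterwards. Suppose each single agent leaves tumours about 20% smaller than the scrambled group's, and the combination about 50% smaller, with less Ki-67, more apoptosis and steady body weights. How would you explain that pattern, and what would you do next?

PEG-coated neutral particles shield their cargo and carry some of it into tumours. There, the miR-126 mimic should repress PIK3R2 and VEGF-A, while inhibiting miR-221 should release PTEN and p27. These actions restrain PI3K–AKT signalling at different points and slow the cell cycle.

Oligonucleotide particles can also provoke interferon, and SCID mice retain innate immunity, so could inflammation explain the smaller tumours? Your scrambled group receives the same lipids, chemistry, dose and schedule, so any general response is already in the comparison. A sequence-specific response would have to be much stronger with the mixture than with either agent alone, despite the same total oligonucleotide dose. That is unlikely, particularly with modest dosing of shielded particles, and the steady weights argue against severe systemic inflammation.

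I would therefore read the pattern as cooperation between the two agents, reducing proliferation and increasing cell death without obvious toxicity. Two independent 20% reductions predict about 36%. Your 50% exceeds that while using less of each agent, although ten mice per group may not establish formal synergy.

Next, confirm target engagement in the harvested tumours, looking for lower PIK3R2 and phospho-AKT and higher PTEN and p27, with CD31 staining for vessel density. Then run a dose-ranging combination study and repeat it in a second patient-derived model, following regrowth after dosing stops.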